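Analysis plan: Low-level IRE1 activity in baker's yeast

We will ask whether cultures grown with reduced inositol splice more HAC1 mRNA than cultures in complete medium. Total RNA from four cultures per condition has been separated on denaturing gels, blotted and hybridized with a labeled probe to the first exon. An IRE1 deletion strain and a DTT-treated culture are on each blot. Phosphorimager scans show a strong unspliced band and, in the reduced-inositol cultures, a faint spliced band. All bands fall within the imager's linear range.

Faint spliced signals need a genomic DNA correction when PCR across a hairpin splice site, as in plant bZIP60, can generate shortened products from unspliced template. Our RNA is detected directly by hybridization, with no amplification, so that artifact cannot arise. We will therefore use ordinary densitometry. After subtracting local lane background, we will calculate percent spliced as 100 × S / (S + U), where S and U are the spliced and unspliced band intensities. We will confirm band identity with the two control lanes and compare conditions using cultures as replicates.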